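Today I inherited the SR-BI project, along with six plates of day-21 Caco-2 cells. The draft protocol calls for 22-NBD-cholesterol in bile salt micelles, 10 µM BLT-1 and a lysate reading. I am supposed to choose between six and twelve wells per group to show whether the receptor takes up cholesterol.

Neither number helps if the probe hides the receptor. I expect BLT-1 to leave NBD at roughly 100% of vehicle, yet reduce 21-methylpyrenyl-cholesterol uptake by over 60%. I will pilot both against vehicle, then calculate replication from whichever responds. Reports conflict, so this needs confirming on our plates.

I cannot assume NBD is a passive control either, since high-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can lower its uptake. I will first check how carriers, ezetimibe and SR-BI or NPC1L1 knockdown affect it.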